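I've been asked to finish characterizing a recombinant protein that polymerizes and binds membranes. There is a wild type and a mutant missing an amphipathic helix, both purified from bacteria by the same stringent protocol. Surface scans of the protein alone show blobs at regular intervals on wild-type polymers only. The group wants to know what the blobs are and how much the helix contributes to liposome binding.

The natural move is to call the blobs helices and go straight to binding curves. But a helix that grips membranes may have kept some from the bacteria, even through detergent and high salt. Its load would be evenly spaced and absent from the mutant, giving me exactly these pictures. Another deletion wouldn't help.

So my priority is measuring lipid in both tubes. I'll do a chloroform–methanol extraction of each, plus a blank, and run thin-layer plates for phospholipids and residual detergent. Then I'll quantify phosphorus in the washed organic fraction, where nucleotide won't inflate it, with a spike for recovery and standards for sensitivity. Dividing moles of phospholipid by moles of complex gives me r.

If there is lipid, I'll rinse the protein on resin with CHAPS, dialyze, and recheck r and assembly. Blobs that go away and come back when I supply lipid are very probably lipid.

Before comparing affinities, I want r low and similar in both constructs. Preoccupied sites might make the mutant's defect look smaller. That's untested, so I'll titrate before and after stripping.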